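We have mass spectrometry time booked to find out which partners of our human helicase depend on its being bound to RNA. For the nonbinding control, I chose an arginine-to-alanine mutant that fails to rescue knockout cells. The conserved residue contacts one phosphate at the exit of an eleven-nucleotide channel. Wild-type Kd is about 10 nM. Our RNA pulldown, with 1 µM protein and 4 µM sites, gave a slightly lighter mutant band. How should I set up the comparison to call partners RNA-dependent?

Validate a different control first. With most of its channel intact, this mutant still binds RNA, as your gel shows. Its exposed arginine might also touch proteins, so you could mislabel a direct partner as RNA-dependent.

1. Calculate what your pulldown could reveal. Protein occupancy is [S − sqrt(S² − 4PR)] / (2P), with P total protein, R total sites and S = P + R + Kd. Tenfold weaker binding still gives about 97%, so a nearly full band is unsurprising.
2. Allow for washing. Survival without rebinding is exp(−koff × t), for off-rate koff and wash time t. Slightly faster release could explain your lighter band.
3. Make candidates lacking several contacts or a buried one, and confirm folding.
4. Titrate every protein against trace RNA by gel shift. Evidence on edge mutations is slim and inconsistent between labs, so choose by measurement.
5. Submit wild type with and without RNase, alongside the validated control. Partners lost in both comparisons are your best RNA-dependent candidates.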